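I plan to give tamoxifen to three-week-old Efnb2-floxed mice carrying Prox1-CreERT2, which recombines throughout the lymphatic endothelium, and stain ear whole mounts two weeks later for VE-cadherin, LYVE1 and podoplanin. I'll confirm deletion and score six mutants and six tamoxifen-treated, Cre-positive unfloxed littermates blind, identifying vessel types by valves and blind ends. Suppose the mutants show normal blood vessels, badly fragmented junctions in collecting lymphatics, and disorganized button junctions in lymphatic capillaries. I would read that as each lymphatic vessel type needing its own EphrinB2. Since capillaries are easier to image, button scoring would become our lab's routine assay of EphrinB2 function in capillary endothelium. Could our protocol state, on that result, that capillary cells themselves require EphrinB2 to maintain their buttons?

The comparison is well controlled. Tamoxifen-treated, Cre-positive littermates account for drug and Cre toxicity, deletion will be confirmed, and scoring is blind. Identifying vessels by anatomy guards against a shift in LYVE1 expression, and six animals per group is reasonable for a pronounced phenotype. Normal blood vessels would also argue against a general vascular disturbance. The result would support a need for lymphatic EphrinB2 in normal junction organization.

The protocol, however, would place that need in the capillary cells themselves, while the driver deletes in capillaries and collectors together. These vessels are connected in series. Capillaries empty into collectors, whose junctions would be badly fragmented and whose valves also depend on EphrinB2. Leaky collectors or incompetent valves could impair drainage, changing the pressure, flow and inflammatory environment of the capillaries. Buttons remodel in response to their surroundings, and two weeks is ample time for that to happen.

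Capillary buttons could therefore become disorganized even if capillary cells made no use of their own EphrinB2. Nothing in the design excludes this. Confirming deletion in capillaries shows that the gene is gone without showing that its local loss caused the damage, and normal blood vessels say little about lymph drainage. The risk matters for a routine assay, since the lab could end up scoring collector failure and recording it as capillary EphrinB2 function. Buttons may also still be maturing at three weeks, so "maintain" is more specific than this endpoint supports.

Separating the explanations requires deleted and intact capillary cells that share the same drainage. A low tamoxifen dose could produce such a mosaic while leaving collectors largely intact. Abnormal buttons that track with deleted cells would support a local requirement, allowing for effects on immediate neighbours because junctions are shared. Normal buttons around deleted cells and small patches would favour a secondary effect.

The protocol should not make the capillary-specific claim on the planned result. It should say that deleting Efnb2 throughout the lymphatic endothelium disrupts collecting-vessel junctions and capillary buttons. Before adopting button scoring as a capillary-specific assay, run the sparse deletion, identifying mutant cells by loss of EphrinB2 itself, since a separate reporter can recombine independently at low doses.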